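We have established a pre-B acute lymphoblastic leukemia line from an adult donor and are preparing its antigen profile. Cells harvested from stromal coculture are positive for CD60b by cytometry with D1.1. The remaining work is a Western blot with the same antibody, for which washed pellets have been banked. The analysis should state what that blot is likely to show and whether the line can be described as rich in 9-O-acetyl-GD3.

We anticipate numerous D1.1-reactive proteins, including a species of about 100 kDa attributed to sialylated nucleolin and another of about 75 kDa. The antigen's lipid name suggests a blank blot, but the antibody recognizes sugars, and proteins may display similar ones. Their 9-O-acetyl groups can persist through SDS-PAGE and transfer. The cytometry result alone therefore cannot justify calling the line ganglioside-rich.

The initial survey will use lysate made in 1% Triton X-100 at pH 7.4. Parallel strips will receive D1.1, anti-nucleolin or an esterase-inactive hemagglutinin-esterase Fc fusion that reports 9-O-acetyl sialic acid.

We will then enrich on Cancer antennarius lectin, binding in 50 mM calcium chloride and eluting in 200 mM citrate. Input, flow-through and eluate will be run together. We expect the eluate to retain a few bands, including the two above, while much nucleolin and many other reactive proteins go uncaptured. D1.1 binding alone will not count as evidence of O-acetylation.

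Part of the eluate will undergo sialidase digestion. Disappearance of the 100 kDa signal, with nucleolin shifting to around 75 kDa, will support the assignment. A surviving D1.1 doublet will be reported as unresolved, since resistant sialic acids and sialic-acid-independent binding could each produce it.

Identity will be decided by probing a nucleolin immunoprecipitate with D1.1, with mass spectrometry for unassigned bands. This is necessary because the D1.1 attribution is circumstantial and the expected pattern comes largely from one other line.

To establish O-acetylation, replicate strips will be incubated with active 9-O-acetylesterase, inactive enzyme or buffer. The criterion is loss of Fc fusion binding with active enzyme alone. A second set will address the open question of whether D1.1 requires the modification on these proteins.

Lastly, a lipid extract that has never been exposed to alkali will be analyzed by thin-layer immuno-overlay against standards. Only this measurement will support a statement about ganglioside abundance.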